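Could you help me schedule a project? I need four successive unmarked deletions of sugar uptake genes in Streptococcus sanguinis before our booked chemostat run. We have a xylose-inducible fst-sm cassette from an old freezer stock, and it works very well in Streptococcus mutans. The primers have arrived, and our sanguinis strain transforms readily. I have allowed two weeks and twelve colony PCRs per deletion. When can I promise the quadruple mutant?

Hold off on a date until you know which repressor you have and whether it selects in your strain. XylR(A7S) and XylR(A7T) look alike in S. mutans, but A7S can be weak in S. sanguinis and essentially useless in S. gordonii. That evidence covers few strains, so check yours.

1. Sequence the repressor, promoter, ribosome binding site, and toxin gene. Start with A7T, and run your stock alongside it if it differs.
2. Insert the cassettes at all four loci in separate strains now, since one site can fail while others work.
3. Plate dilutions of several clones with and without 1% xylose. Calculate R as uninduced CFU/mL divided by induced CFU/mL. Require at least 1,000 and normal uninduced growth. Near one, change variants.
4. For replacement frequency f, calculate p = f/(f + 1/R). Screening ln(0.05)/ln(1 − p) colonies gives a 95% chance of a hit.

At f = 0.001, you need five colonies if R is 1,000, but about sixty if it is 50. Set your date once all four sites pass, allowing time for no-DNA controls, marker loss checks, and sequencing.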